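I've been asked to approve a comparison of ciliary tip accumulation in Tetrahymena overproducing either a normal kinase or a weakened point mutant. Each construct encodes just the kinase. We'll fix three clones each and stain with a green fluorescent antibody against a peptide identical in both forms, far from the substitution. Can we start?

The obvious worry is that the mutation destroys the antibody's target, but that peptide is unchanged.

A fluorescent mutant also brings to mind how attachments compound mutations, as when a degradation tag kills yeast dependent on a feeble kinase, probably by weakening it further. In cilia, fused GFP can make an overproduced mutant gather at tips, probably by self-association.

For that, though, the label must be attached while the protein is moving and settling. Ours live untagged, and the fluorescence arrives after fixation. There's no fusion to retain.

We can start as written. I'll stain the strains together, hold exposure constant, and subtract background before calculating tip-to-shaft ratios. Then I'll judge the mutant's difference from wild type against the variation between clones.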